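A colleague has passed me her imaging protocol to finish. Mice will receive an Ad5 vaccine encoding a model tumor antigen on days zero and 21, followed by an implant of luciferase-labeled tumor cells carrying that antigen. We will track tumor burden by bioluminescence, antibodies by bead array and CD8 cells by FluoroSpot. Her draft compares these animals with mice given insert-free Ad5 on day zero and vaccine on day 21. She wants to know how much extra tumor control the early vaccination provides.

I must add mice that get buffer on day zero and vaccine on day 21, and make them the main reference. Her controls will become immune to Ad5, which usually cuts or erases antibody and CD8 responses to whatever it subsequently encodes. Their tumors could grow faster for that reason, and I would wrongly credit the whole gap to early vaccination. Measuring light does nothing to remove that bias.

That gives me A for two vaccinations, B for buffer before vaccine, and C for insert-free Ad5 before vaccine. I also need D, with two buffer injections, to show unchecked tumor growth. Particle dose, route and schedule must match.

Before booking animals, I will confirm that the insert carries a known CD8 epitope for our strain. Otherwise, blank FluoroSpot wells would tell me little. I will also schedule a bleed before day 21 to confirm anti-Ad5 antibodies in A and C.

For analysis, I will use mean log photon flux on a day chosen in advance. The full effect of priming is A − B, which equals the carrier's part, C − B, plus the antigen's part, A − C. Negative values mean benefit for tumor signal, while positive values mean stronger responses in the immune assays.

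Next I will estimate C − B individually for imaging, antibodies and T cells, using confidence intervals and two-sided tests. Antibodies can occasionally go up, as with epitopes on the capsid fiber or Friend virus antigens, so one assay cannot stand in for another. Should A and C look alike and both outdo B, the carrier may account for much of the gain.

Finally, I will establish the camera's detection floor, since two groups at background are not proven equal. Other laboratories' findings conflict, so suppression is only my expectation until I have checked C − B in this model.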